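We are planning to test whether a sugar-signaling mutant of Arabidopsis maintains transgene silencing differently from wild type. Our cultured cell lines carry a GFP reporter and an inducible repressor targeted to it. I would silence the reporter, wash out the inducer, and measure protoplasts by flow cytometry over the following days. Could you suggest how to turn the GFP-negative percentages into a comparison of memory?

The usual approach divides each percentage by its starting value, but rescaling cannot make differently silenced chromatin equivalent. In fission yeast, the glucose-receptor deletion git3Δ weakens silencing of a synthetic TetR-Clr4-SET reporter before release, confounding its memory readout. That effect is known at that reporter, so check your plant lines directly. Before washout, compare mutant and wild-type GFP distributions using identical cytometer settings and size gates. If they match, continue with the time course. If the mutant is reproducibly brighter, report its initial silencing defect and make no inheritance claim from these curves.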